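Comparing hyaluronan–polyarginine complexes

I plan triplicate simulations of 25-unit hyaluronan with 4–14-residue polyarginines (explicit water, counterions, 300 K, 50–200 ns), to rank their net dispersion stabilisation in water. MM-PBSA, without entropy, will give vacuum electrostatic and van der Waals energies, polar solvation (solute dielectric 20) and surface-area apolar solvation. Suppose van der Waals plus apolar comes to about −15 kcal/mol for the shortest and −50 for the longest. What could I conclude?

I first need to ask what net dispersion stabilisation in water includes. When the chains associate, they gain dispersion contacts with each other, but both lose contacts with the water they displace. The vacuum van der Waals term counts the gain, along with short-range repulsion. Does anything count the loss?

The polar solvation term is electrostatic, so it doesn't, and setting the solute dielectric to 20 has no bearing on it. The surface-area term is a small positive coefficient times the change in area, so it rewards burial too. Its calibration folds together cavity formation and water attraction for simple hydrocarbons, but it can't recover the dispersion lost by these sugars and guanidinium groups. Running the trajectories in explicit water doesn't help, because that water is stripped before scoring.

Could the omission be small, or cancel in the ranking? Water is about as densely packed as the partner replacing it, so I'd expect the lost attraction to be comparable to the gain, roughly tens of kcal/mol for the longest peptide. It also grows with buried area, exactly as the apparent stabilisation does. The residual could be small or of either sign, and its ordering could differ. Your values work out to about −3.8 and −3.6 kcal/mol per residue, which is just what adding similar contacts would produce.

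I'd conclude only that the longer peptides make more contact with hyaluronan, at nearly constant contact energy per residue. The 35 kcal/mol difference doesn't establish greater net dispersion stabilisation in water. I'd rescore with separate cavity and solute–solvent dispersion terms, then compare the direct attraction plus the change in solvent dispersion. As a check, I'd compare explicit-water Lennard-Jones energies for bound and separated states, including water–water changes. Ranking overall affinity would also require electrostatics, counterion release and conformational entropy.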